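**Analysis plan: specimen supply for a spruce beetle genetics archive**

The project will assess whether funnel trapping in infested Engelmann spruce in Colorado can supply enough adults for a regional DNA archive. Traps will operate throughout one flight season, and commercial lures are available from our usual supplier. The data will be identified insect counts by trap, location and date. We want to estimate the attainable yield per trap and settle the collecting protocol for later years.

An estimate from the commercial lure alone could understate the attainable yield. In infested New Brunswick stands, MCOL, seudenol and spruce terpenes catch several times as many spruce beetles as the Atlantic lure, and also far outcatch the Rocky Mountain lure. That advantage is not established in Colorado. It might reflect eastern beetles' own pheromone, or a blend that is stronger everywhere.

We will therefore compare three treatments with identical terpenes (120 to 130 mg per day at 25°C): our commercial lure, racemic MCOL plus racemic seudenol (each 2 to 4 mg per day at 25°C), and that pair plus frontalin (1.5 mg per day at 20°C). Traps will stand at least 15 m apart in ten randomized blocks.

Within each block, we will compare each candidate's spruce beetle and predator totals with those of the commercial lure. This will rank the lures locally without identifying a mechanism.

We will retain the commercial lure unless a candidate beats it consistently across blocks. A sole winner will be adopted. If both win, we will include frontalin only if its extra beetles justify any extra predator bycatch.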